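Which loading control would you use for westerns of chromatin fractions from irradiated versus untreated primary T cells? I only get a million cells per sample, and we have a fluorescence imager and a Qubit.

I'd normalize to a fluorescent total protein stain, such as Revert, imaged before blocking, and show histone H3 alongside as the chromatin marker. Total protein has a wider linear range and uses no extra sample, whereas H3 saturates easily.

Count viable cells at harvest and load equal cell equivalents, starting around 250,000 per lane. Resting T cells yield little protein, so dissolve the chromatin pellet in just 20 to 30 µL, using Benzonase with magnesium before adding SDS, since viscous DNA makes loading uneven. The Qubit protein assay can check 1 to 2 µL, but it tolerates detergent poorly, so measure before adding SDS and include a buffer blank.

Use a 4 to 20% gel and a 0.2 µm membrane to retain histones, and run one dilution series to confirm that your target and H3 are both linear. Probe for tubulin or GAPDH, with a soluble fraction lane for comparison, to check carryover.

If the total stain is too faint, normalize to H3 or H4 within its linear range. For gamma-H2AX, use total H2AX in the second channel. Avoid Ku and PARP1, which are recruited to damage, and lamin B1, which is cleaved as irradiated T cells undergo apoptosis.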